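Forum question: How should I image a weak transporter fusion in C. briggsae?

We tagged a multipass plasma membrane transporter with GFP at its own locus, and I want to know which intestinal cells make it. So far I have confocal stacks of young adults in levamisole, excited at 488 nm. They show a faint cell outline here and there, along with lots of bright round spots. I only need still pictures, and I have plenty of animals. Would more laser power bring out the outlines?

Best answer: Those spots are probably autofluorescent gut granules, and more power will brighten them along with your GFP. Try killing the worms with hot water. In adult C. elegans, a brief exposure at 95°C removes nearly all gut autofluorescence excited at 488 or 561 nm. You might expect that to ruin GFP, but membrane-anchored fusions usually stay bright and in place.

As a starting recipe, rinse the animals in S medium without levamisole, which can distort nuclei during fixation. Remove most of the liquid, add about 1 ml of 95°C water, cool promptly and return them to S medium. Try times from a few seconds to a minute, and keep the shortest that clears the spots.

The evidence is limited to small sets of C. elegans images, so test your species. Photograph tagged and untagged animals, both heated and live, at identical settings. Untagged guts should go nearly dark, while tagged outlines should match between treatments wherever granules leave a clear view. Keep soluble, peripheral membrane, nuclear interior and mitochondrial markers for live work, along with any question about lumen shape.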